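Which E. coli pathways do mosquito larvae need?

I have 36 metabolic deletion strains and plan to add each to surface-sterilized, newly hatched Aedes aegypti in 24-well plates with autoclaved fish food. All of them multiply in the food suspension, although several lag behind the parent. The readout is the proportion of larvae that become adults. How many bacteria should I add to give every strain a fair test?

Most people would add 10⁸ CFU/mL to help the slow growers. That dose can completely hide a substantial developmental defect, probably because larvae digest the inoculum and obtain nutrients it made in rich broth. Start washed cells at about 10³ CFU/mL instead, after checking that the parent supports development there. Nearly all bacterial biomass then has to be made from the fish food. Deal with your lagging strains by counting CFU in the water and in washed larvae, since poor development with normal counts suggests a metabolic contribution. Keep 10⁸ CFU/mL as a rescue comparison.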